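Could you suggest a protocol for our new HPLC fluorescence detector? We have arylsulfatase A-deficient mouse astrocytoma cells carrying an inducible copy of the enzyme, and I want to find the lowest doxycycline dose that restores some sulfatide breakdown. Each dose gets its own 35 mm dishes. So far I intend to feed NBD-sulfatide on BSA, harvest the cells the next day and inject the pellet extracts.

Change both the carrier and what you inject. Sulfatide is anionic, so a cationic transfection reagent can deliver it like DNA, giving roughly three to four times the uptake you would get with BSA. Per dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD and add to the medium. Load for 6 hours, wash, and chase for 18 hours. Then extract the chase medium for HPLC. The fluorescent products largely leave the cells, so even an excellent detector could miss weak activity in pellets alone.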